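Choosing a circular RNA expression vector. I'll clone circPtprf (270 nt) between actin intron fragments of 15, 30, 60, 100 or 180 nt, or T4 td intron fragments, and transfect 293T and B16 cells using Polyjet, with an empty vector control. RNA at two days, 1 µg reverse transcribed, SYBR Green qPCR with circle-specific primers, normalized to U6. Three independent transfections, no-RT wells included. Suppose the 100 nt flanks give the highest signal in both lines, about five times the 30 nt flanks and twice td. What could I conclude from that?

Let's begin with what we are counting, which is RNA carrying the back-splice junction. The empty vector shows us the endogenous contribution, and the no-RT wells cover plasmid DNA.

Could the shortened or phage introns join the wrong positions? Cryptic splicing is possible, and td constructs can leave extra exon nucleotides, depending on their design. To overturn our ranking, though, about half of the 100 nt signal would have to be wrong against td, and four-fifths against the 30 nt flanks. If we retain the intended splice sites, those should be favoured, and longer flanks are no more obviously error-prone than shorter ones. Primers spanning the junction also discriminate against incorrect joins, although they could undercount a td product with a scar. Amplicon size and sequence will settle this cheaply.

We should also consider linear concatemers, made by trans-splicing or transcription around the plasmid, because they carry the same junction. They would need to be both abundant and strongly biased towards one construct to create this ranking. That is possible, but it is less likely than a real difference in circle yield.

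We can conclude that the 100 nt actin flanks are the best of those tested for circPtprf expression at two days in both lines, and take that vector forward. We should sequence the junction, including td's, and confirm RNase R resistance against a linear control, ideally with a northern blot for size. The result measures accumulated product, so it does not establish splicing efficiency itself or the best length for other inserts.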